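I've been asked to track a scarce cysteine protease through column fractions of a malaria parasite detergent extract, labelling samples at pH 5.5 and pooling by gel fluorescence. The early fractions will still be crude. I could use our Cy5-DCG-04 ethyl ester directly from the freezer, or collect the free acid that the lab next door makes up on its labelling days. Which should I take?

The freezer is handier, but that version is built to cross a membrane and be trimmed on the other side. Whenever a reagent depends on a cell for its last preparative step, taking away the cell may leave it unfinished and behaving differently.

My fractions have no membrane to cross, and I can't count on their esterases. In crude material, most of what the ester labels can be something other than an active protease. The acid is probably choosier because its carboxylate helps seat it in the active site. With the ester, I could pool a bright bystander and discard my enzyme.

So I'll take the acid, provided it's fresh. If our days don't coincide, I can make it by holding 100 µM probe in 10 mM NaOH and 10% DMSO for one hour, then diluting it a hundredfold into the samples. The evidence for the gain is only qualitative, so I'll first compare both forms on the starting extract. I'll pool only on bands that disappear after 30 minutes' pretreatment with 10 µM E-64.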